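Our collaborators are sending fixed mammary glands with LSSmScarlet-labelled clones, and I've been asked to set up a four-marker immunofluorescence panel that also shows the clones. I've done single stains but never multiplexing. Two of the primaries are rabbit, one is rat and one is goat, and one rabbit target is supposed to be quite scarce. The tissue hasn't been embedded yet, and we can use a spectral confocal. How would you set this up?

I'd use cryosections to preserve native LSSmScarlet. Sink the glands in 30% sucrose, embed in OCT and cut 20 µm sections at about minus 30 °C.

- Block in 5% donkey serum with 0.2% Triton, apply primaries overnight at 4 °C, and use cross-adsorbed donkey secondaries.
- Give the scarce rabbit target Alexa Fluor 647, rat 488 and goat 555.
- Then block with 5% rabbit serum and add the second rabbit primary, directly conjugated to Alexa Fluor 594.
- Excite LSSmScarlet near 470 to 488 nm, collecting around 580 to 630 nm. Scan sequentially and unmix using single-stain, reporter-only and unstained reporter-negative references.

Titrate each antibody alone first, and omit the scarce primary once to check crosstalk. If that target stays faint, pilot tyramide amplification, avoiding heat stripping and the usual peroxide block, since heat or even 0.3% peroxide can destroy LSSmScarlet fluorescence. Tyramide buffer's trace peroxide may also dim it, so develop briefly and compare clones before and after. If you need the block, image the clones first and register the images. If conjugation fails, split the rabbits across adjacent sections.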